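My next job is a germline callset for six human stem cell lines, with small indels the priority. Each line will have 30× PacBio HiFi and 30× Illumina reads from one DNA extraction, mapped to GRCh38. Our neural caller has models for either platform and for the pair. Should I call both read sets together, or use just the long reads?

One dataset is already adequate, which makes me pause over adding another. A supplement can spoil good calls if it is shallow and error-prone enough to introduce competing alleles. That's how 10× R9.4.1 Nanopore can roughly triple the error of 30× Illumina, with indels taking the brunt.

Do I have such an input? No. HiFi reads are accurate consensus sequences, Illumina reads are accurate too, and both are at full depth. The thin, noisy evidence needed for that failure is missing. Illumina should instead help resolve HiFi's remaining homopolymer errors, perhaps halving indel error.

Labs get mixed results from combining platforms, so I'll check the actual gain in our usual truth-sample report before quoting a number. I'll call both sets together with the paired model.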